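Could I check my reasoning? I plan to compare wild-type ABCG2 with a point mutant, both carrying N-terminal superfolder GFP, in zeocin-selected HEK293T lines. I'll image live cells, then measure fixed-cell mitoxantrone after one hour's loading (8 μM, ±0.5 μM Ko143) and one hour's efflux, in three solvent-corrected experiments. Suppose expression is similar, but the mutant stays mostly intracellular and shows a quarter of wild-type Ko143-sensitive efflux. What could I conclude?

Let's start with what we actually measure. Mitoxantrone fluorescence reports drug left in the cell, which depends on entry, binding and export. Comparing each line with and without Ko143 isolates the ABCG2 contribution, provided the inhibitor stays present during efflux. Fixation may release some drug, but matched handling is unlikely to create a fourfold, Ko143-specific difference.

Could the bulky GFP be causing the defect? If the mutation were harmless, we would expect both fusions to reach the surface and pump alike, because they carry the same tag. A generally damaging tag would also impair wild type. To mislead us, GFP would have to spare wild type while causing most of the mutant's defect. That is possible, but ABCG2 generally tolerates N-terminal GFP, and surface-localised, active wild type would confirm that here.

Next, we should ask what makes the efflux signal small. It depends on both the number of surface pumps and the activity of each, and similar total GFP fixes neither. If only about a quarter as much mutant reached the surface, that could explain the whole loss, and mostly intracellular fluorescence makes a deficit of roughly that size plausible.

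We could therefore conclude that the mutation impairs ABCG2's delivery to, or retention at, the plasma membrane and cuts mitoxantrone efflux to about a quarter of wild type in this assay. Mislocalisation is the likeliest main cause. To claim that each pump also works less well, we would need to relate efflux to measured surface ABCG2.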